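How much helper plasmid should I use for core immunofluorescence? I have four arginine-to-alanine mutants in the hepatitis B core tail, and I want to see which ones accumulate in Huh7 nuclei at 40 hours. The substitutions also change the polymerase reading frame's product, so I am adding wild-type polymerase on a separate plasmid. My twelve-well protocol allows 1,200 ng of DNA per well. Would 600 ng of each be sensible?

Equal masses are the customary way to get helper into every cell, but surplus polymerase tends to keep core cytoplasmic and could mask your nuclear mutants. Stay below 1:5 polymerase to core, meaning under one-sixth of total DNA. For your wells, try 150 ng plus 1,050 ng throughout. The cutoff is approximate, so also stain each mutant without helper. Wild type can itself be nuclear early or when weakly expressed, so measure your own baseline with the same dose, timing and antibody, and verify comparable core levels on a Western blot.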